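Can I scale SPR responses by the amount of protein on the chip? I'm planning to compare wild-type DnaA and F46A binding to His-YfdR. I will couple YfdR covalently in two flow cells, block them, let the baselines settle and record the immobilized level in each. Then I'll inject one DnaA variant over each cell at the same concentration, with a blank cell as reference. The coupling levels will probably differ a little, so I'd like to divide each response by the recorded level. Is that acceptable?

Yes, that is the right calculation for your design.

Dividing by bait causes trouble when the prey has had a chance to influence the bait measurement. These same proteins do that in cobalt-bead pull-downs. There, YfdR is measured in the final eluate, and wild-type DnaA increases its yield while F46A does not, so the ratio plays down the mutant's loss of recovered DnaA.

Your YfdR is covalently attached, and you record its level before any DnaA enters the instrument. Whatever produces the extra yield on beads, a later injection cannot change a number you have already written down.

For each variant, subtract the reference-cell response and a buffer injection, read the signal at the same time point, and calculate:

Scaled response = corrected DnaA response / immobilized YfdR level.

Both terms are in response units. Keep the coupling levels reasonably close and use the same flow rate and contact time, as you would for any comparison between surfaces. Then go ahead and compare the scaled responses as you planned.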